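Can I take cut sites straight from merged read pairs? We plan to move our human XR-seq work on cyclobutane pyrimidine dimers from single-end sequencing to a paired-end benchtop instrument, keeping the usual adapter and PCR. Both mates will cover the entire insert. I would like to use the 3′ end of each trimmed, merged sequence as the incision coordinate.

Most people would keep well-aligned pairs whose mates agree, but both mates can agree on a shortened insert. In human dimer libraries, short reads are disproportionately followed in the genome by the adapter's opening triplet, likely through mispriming during PCR and then trimming. A length cutoff fails because genuine fragments overlap them in size.

Fetch the three reference bases beyond each merged read's 3′ end, on the original fragment's strand. Reject reads of any length, and background sites, where these match the 3′ adapter's first three. This helps substantially, though incompletely. Call your incisions from the rest.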